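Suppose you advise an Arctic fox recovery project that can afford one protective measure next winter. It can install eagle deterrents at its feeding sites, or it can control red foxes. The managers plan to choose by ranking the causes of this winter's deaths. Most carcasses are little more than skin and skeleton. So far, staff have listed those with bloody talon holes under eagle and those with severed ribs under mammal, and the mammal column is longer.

Before you spend that money, ask how a carcass gets into each column. Birds can strip a fox in a few hours, taking the talon wounds with the meat. A feeding eagle can also sever ribs. So an eagle's victim can easily end up counted as a reason to control red foxes.

The most useful change is to begin with the mouth. A fox under attack may bite the bird, and the feathers can outlast the wounds. Before anyone moves or skins the head, write down whether the jaws are closed, because material behind closed jaws is less likely to have arrived after death. Then inspect the teeth, cheeks, tongue and back of the throat. Photograph feathers where they lie, take them with clean forceps, and keep them dry and separate from any on the snow. Save foreign hair too, though its worth is untested.

Second, sample the wound edges for DNA and skin the head, neck and forequarters. Study the upper neck and shoulders, turning over every loose flap. You want punctures ringed by hemorrhage, and you must tell talons from paired, crushing canine marks.

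Third, examine the skull, remembering that an eagle may leave it unmarked.

Fourth, check the ribs for tooth marks. Whatever you find there tells you only who ate.

Fifth, send the feathers to a specialist or a DNA laboratory. They might belong to a ptarmigan or a raven.

Now rebuild the table. Talon wounds that bled go under eagle. Eagle feathers in the mouth, without evidence of another killer, go under probable eagle. Carcasses with only feeding damage become undetermined. An empty mouth acquits nobody, and a fat fox was not necessarily killed.

These signs come from very few cases, and nobody knows how often they mislead, so check them against tracks, struggle marks and cameras. Then rank the causes with and without the probable cases. If the ranking flips, tell the managers that their choice rests on uncertain diagnoses.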